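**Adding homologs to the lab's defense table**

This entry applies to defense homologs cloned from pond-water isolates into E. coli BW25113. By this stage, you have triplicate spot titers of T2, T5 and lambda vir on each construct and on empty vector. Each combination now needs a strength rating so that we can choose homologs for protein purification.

Most people would rate straight from the spots, but first test every combination in broth, because plaques can persist despite reduced phage yield.

1. Infect equally growing construct and control cultures at 0.005 phage per cell, so losses compound over cycles.
2. Sample after hundredfold control amplification but before its plateau, because inhibited phage can catch up.
3. Titer cell-free samples on plain BW25113, so defense cannot act again.
4. Record log10(control titer / construct titer) from three biological replicates beside the spot results, because evidence favoring broth covers only one family.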